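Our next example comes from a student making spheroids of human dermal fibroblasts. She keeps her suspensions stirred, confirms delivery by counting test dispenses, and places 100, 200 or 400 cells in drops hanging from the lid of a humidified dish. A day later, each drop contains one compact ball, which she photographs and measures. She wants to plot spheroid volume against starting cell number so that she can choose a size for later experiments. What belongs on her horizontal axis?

Think about what a cell passes on its way down. In an agarose microwell cast on a solid mold, it passes a wall that may have been torn when the mold came out. Such a wall can catch a substantial share of the cells and keep most of them for days, even though agarose is non-adhesive. In that setting, we would image from rim to bottom before treating the seeded number as the starting number.

Now look at where her cells are. They are in hanging drops, settling toward the lowest point of a smooth boundary between liquid and air. Nothing was demolded, and there is no gel wall to catch them.

So she puts her mean delivered counts on the horizontal axis, as people usually do. For each roughly spherical aggregate, she converts diameter d to volume with V = πd³/6. She plots the mean and standard deviation for each group, states the number of drops and the time of measurement, and interpolates within her range to find the cell number for the size she wants.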